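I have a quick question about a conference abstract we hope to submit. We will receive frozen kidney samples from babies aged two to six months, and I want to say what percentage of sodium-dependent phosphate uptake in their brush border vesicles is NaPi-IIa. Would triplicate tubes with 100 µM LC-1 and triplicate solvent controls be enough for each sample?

Add triplicates with 100 µM BAY-767 from the same preparations, keeping every tube at 1% DMSO. Despite its reputation, LC-1 blocks NaPi-IIb and NaPi-IIc along with NaPi-IIa. In infant vesicles like yours, its inhibition runs roughly 20–40 percentage points above that of NaPi-IIa-selective BAY-767, so your headline number would likely be too high.

Calculate the percentage of sodium-dependent control uptake that each compound eliminates. BAY-767 supports "at least this much is NaPi-IIa", as long as it stays selective at 100 µM, while LC-1 estimates the SLC34 total. Put both in the abstract.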